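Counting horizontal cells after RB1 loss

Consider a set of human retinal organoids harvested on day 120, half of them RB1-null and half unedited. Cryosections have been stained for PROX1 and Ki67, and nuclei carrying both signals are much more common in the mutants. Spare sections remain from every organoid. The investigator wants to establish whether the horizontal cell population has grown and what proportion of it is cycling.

PROX1 alone cannot settle this, because proliferating cone precursors in such organoids also express it. They can make a shrinking horizontal population appear to grow. Stain the spare sections for DAPI, PROX1, Ki67 and a cone-lineage marker together, choosing one, such as CRX, that you have confirmed labels tumor cells and spares control horizontal cells. Inspect each nucleus in depth, and record PROX1-positive, CRX-positive cells separately as cone-like. The cycling fraction is the number of PROX1-positive, CRX-negative cells with Ki67 divided by all PROX1-positive, CRX-negative cells. These remain candidates until a VSX2 panel has checked for progenitors.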